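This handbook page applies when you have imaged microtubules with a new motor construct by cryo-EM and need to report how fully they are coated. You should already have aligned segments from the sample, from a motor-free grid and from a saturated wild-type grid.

A quick reading of the 80 Å layer line can label a flexible, well-bound motor a poor binder.

1. Average segments in real space without choosing decorated ones, because selection inflates coverage.
2. Scale axially averaged profiles to the wall and integrate all outer density, M, because motion lowers peaks while largely preserving totals.
3. Report (M − M_bare)/(M_saturated − M_bare), which places the sample between the controls.
4. Interpret ample density with a weak line as disorder, since the line requires regularity.
5. Confirm by co-sedimentation, because this score remains provisional.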